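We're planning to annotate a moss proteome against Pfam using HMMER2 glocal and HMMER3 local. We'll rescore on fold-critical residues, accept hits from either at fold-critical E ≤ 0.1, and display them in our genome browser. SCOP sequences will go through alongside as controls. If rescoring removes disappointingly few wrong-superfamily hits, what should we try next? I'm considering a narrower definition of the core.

Before redefining anything, notice that your acceptance rule ignores where a hit came from. Each search has already sifted the candidates and scored them in its own way. A later filter therefore meets two different populations of mistakes, and a setting that removes most of one may barely touch the other.

For your pair, the stubborn population is HMMER3's. Its reported false hits look more significant after rescoring, probably partly because they are high-scoring fragments that survived prefiltering, while HMMER2's include many weak full-length alignments. Expect 0.1 to remove only about a fifth of the former and half of the latter, even with a sensibly marked core. You could end up discarding informative positions to fix a threshold problem.

Set a cutoff for each program from your controls instead, expecting HMMER3's to be two to three orders of magnitude stricter. List every Pfam model belonging to each SCOP superfamily, and treat hits to the rest as negatives. Sort each program's reported negatives by fold-critical E-value, and find the value that admits only the best-scoring 1%. It should be near 1e-6 for HMMER2 and 1e-9 for HMMER3, though the evidence is too limited to adopt those unchecked. Inspect the strongest negatives for real structural similarity, and test error rates and sensitivity on reserved superfamilies before applying the two cutoffs to the moss.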